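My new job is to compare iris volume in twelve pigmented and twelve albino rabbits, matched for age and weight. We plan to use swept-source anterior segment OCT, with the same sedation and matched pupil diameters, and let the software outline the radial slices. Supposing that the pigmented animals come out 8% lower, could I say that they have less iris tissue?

The trait that separates my groups may also change how well their boundaries can be seen. An automatic outline tends to leave out whatever is too dim to detect, so a difference in visibility can be reported as a difference in size. More animals would only make such an error look more convincing.

In people, automatic iris volumes fall about 7-10% short, even from clear scans, with tissue missed at the root and pupil margin. Pigment probably contributes by absorbing light before it reaches the deeper edges. If that holds in rabbits, my pigmented group could lose more from its outlines, and I'd be announcing an anatomical difference that isn't there. This is only a suspicion, and the human offset can't tell me its size.

I couldn't draw the conclusion until I had checked for cut-off tissue. I'll correct every slice in several eyes from each group, extending the iris to the ciliary body junction, pupil margin and posterior epithelial border, with a second reader reviewing. Then I'll calculate corrected minus automatic volume separately for each group. If tissue is being missed, I'll correct all the eyes and compare only those volumes.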